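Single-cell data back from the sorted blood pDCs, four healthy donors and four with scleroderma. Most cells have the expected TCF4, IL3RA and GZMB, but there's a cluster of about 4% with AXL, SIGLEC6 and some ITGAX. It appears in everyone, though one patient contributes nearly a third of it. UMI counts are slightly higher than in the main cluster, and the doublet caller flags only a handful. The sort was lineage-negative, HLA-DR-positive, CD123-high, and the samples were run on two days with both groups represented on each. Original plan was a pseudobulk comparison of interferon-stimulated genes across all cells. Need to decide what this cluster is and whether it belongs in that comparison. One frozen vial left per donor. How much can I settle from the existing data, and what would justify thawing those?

These are very likely AXL+ SIGLEC6+ dendritic cells (AS DCs, or transitional DCs), a normal population that falls inside a CD123-high gate. I'd exclude them from the primary pDC pseudobulk and report the all-cell version as a sensitivity analysis. You can settle nearly everything without thawing.

- Confirm identity with CD2, CD5, CX3CR1 and PPP1R14A, alongside reduced GZMB.
- Check for pDC/cDC2 doublets, which should carry both full programmes, including CD1C. Strong AXL and SIGLEC6 in the same cells argues against that, and slightly higher UMIs mean little.
- Calculate the cluster's frequency within each donor, since your outlying patient may simply have contributed more cells.
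- Sum raw counts per donor and fit day plus disease in edgeR or DESeq2, with and without the cluster. Then drop each donor in turn to see whether one drives the interferon result.

If the versions agree, carry on. Treat any comparison within AS DCs as exploratory, using donors with at least 20 to 30 cells.

Thaw only if the cluster changes your conclusion and its identity remains doubtful, or if it becomes a central claim needing protein confirmation. Then use flow, adding AXL, SIGLEC6, CD11c, CD2 and viability dye to your sort panel, after rehearsing on spare frozen cells. Showing expansion in scleroderma would take more donors, so don't spend the vials on that.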